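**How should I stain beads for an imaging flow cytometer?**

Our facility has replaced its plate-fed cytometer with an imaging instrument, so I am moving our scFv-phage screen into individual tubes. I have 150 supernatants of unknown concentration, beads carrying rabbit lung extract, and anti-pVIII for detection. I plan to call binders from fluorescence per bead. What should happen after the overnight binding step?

Most people would start by washing off unbound phage. However, nonspecifically adsorbed phage remain and stain, so concentrated supernatants can look positive on either instrument. Put anti-pVIII (1 µg/mL) straight into each tube, shake for an hour at room temperature, then pellet, wash once and add secondary. Suspended phage probably capture spare antibody, which can level the background while leaving enough signal for binders. This isn't established for your setup, so dilute scFv-free phage across your expected range, stain both ways, and pick the flatter background. Check that a known binder still shows.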